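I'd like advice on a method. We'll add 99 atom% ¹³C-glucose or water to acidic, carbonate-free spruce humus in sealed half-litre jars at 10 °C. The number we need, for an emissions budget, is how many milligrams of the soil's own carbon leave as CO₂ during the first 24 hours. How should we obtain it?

Most people would worry about unlabelled CO₂ from minerals, but your soil has no carbonate.

A subtler concern is a treatment interfering with its own reporter, as when oxidants probably disable the enzyme used to track a bacterial gene's response to them. Similarly, glucose can cut native respiration while gross nitrogen mineralisation increases, probably through a change of microbial fuel. This misleads only when CO₂ stands in for decomposition. Your budget needs the emitted carbon itself, so any reduction belongs in the answer.

Ordinary isotope partitioning is sufficient. Measure CO₂ concentration and atom% ¹³C (A) at 4 and 24 hours, allowing for the starting headspace. Multiply the CO₂ carbon produced by (A_glucose − A_amended)/(A_glucose − A_control), and report that native loss beside the value for the water controls.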